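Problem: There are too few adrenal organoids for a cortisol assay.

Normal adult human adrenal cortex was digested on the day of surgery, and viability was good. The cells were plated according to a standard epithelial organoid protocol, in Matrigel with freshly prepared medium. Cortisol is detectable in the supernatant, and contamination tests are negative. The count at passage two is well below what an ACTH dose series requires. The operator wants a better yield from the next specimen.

Likely cause: Embedding suits these cells poorly. They have little proliferative reserve and make organoids by clustering, a process that gel probably blocks. They tend instead to grow adherently, and most are lost at the split. Adding growth factors or pouring more domes leaves that obstacle in place.

Remedy: Start the next specimen as a floating culture with no matrix.

1. Make 24-well plates non-adhesive with 1.6% Pluronic F-127 in PBS. Leave for two hours at room temperature, then rinse twice with PBS.
2. Incubate minced tissue with collagenase I at 1,000 U/mL for 30 minutes at 37°C. Stop with 10% serum and filter through a 70 µm strainer.
3. Supplement advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Include 500 ng/mL R-spondin1. Add 200 ng/mL WNT3A and 50 ng/mL EGF for early growth, plus 50 ng/mL FGF2, 25 ng/mL FGF7 and 100 ng/mL FGF10 for structural integrity.
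4. Take up the pellet in medium alone and dispense roughly 30,000 cells per well.
5. Renew the medium every third day without aspirating the clusters.
6. Choose split ratios and intervals from each donor's expansion, calculated as cells recovered divided by cells seeded.
7. Harvest by passage three. Older organoids may look healthy but expand much less, so meet larger needs with more starting wells.

Verification: Free organoids should appear during week one, while cells flattening onto the plastic suggest faulty coating. Most cells should be lipid-rich and stain for NR5A1 and CYP11B1, with little SULT2A1 and virtually no CHGA. ACTH should increase cortisol output.

Limits: The cultures mainly resemble zona fasciculata and are untested for aldosterone disorders. The loss in Matrigel has only been described qualitatively. To confirm it locally, plate spare cells both ways and count them after passaging.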